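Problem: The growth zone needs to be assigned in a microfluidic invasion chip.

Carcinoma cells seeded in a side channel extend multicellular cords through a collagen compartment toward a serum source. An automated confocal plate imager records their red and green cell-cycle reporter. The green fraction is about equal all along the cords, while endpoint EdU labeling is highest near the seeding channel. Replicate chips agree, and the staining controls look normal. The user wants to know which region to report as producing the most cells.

Most users would first repeat the EdU stain and report the brightest zone. That only locates DNA synthesis again. In 3D cords, cells can finish S at the rear and overtake their neighbors during G2, so poorly labeled tips may divide most. A two-color FUCCI reporter merges S with G2 and G0 with G1, allowing opposing gradients to cancel.

1. Stain parallel chips without the reporter for EdU (S), phospho-histone H3 (M), Ki-67 (cycling), and cyclin B1. Assign G2 to cells with cytoplasmic cyclin B1 and no phospho-histone H3. Have the software rank cells from each cord's tip.

2. Export G2/S, M/Ki-67, and raw fractions by rank. This is the key readout. Stationary cells with uniform phase durations give level ratios, whereas forward drift raises them near the tip. Estimate divisions per cell from the raw M fraction.

3. Give separate chips EdU for 15, 30, 60, or 120 minutes, and fix without a chase. Drift places older, EdU-negative G2 cells ahead of newly arrived, EdU-positive ones. The youngest group should resemble S, although it may contain late S cells.

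4. Record live chips and tally divisions per cell-hour by position, because lingering mitoses inflate fixed counts. Pool roughly a hundred tracks aligned at division to overcome random motion. Mean signed velocity relative to the advancing tip should point forward in G2 and be near zero earlier.

5. Simulate each phase fraction with ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, measuring x from the tip. Use tracked diffusivity and velocity, an added negative G2 velocity, rates from phase durations, and two daughters per mitosis. Tune position-dependent cycle entry to match EdU, and see whether the mitotic profile follows.

This behavior has not been seen consistently across laboratories. Verify it in your chip with step 4 before reporting a growth zone.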